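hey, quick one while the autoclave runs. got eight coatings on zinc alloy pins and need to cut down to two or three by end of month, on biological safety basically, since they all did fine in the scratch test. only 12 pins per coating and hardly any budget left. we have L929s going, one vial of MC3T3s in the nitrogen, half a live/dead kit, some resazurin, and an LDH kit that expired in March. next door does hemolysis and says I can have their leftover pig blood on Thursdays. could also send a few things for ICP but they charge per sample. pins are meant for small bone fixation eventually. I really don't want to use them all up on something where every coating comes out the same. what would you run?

I'd run an extract dilution series on the L929s with resazurin. Zinc toxicity has a steep threshold, so neat extracts may all kill, while dilutions should separate the coatings.

Extract three sterilised pins per coating individually in complete medium for 72 hours at 37 °C, at 1.25 cm²/mL, keeping cut ends consistent. Include bare alloy if you have it, and medium incubated alone. Seed 5,000 cells per well in 96-well plates, then next day add 100, 50, 25 and 12.5% extract in triplicate, with a Triton kill control. After 24 hours, check morphology and swap to fresh medium with resazurin for two to four hours. Rank by the strongest extract leaving at least 70% viability.

Pilot one pin each from two coatings first to check the range and volume. Save some of every extract, and keep the pins soaking with regular medium changes. If coatings tie, retest at day 7 to catch those that break down.

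Thaw the MC3T3s now and freeze backups. For your best four, repeat with them on three fresh pins each, and use the live/dead on cells seeded onto two more.

Save hemolysis (under 5% in the usual short test) and zinc ICP for the finalists, since that test probably won't separate them. Ask next door to sample the same tubes again at 24 hours, with controls kept equally long. Dissolving ceramics can show lysis only later, and corroding zinc might too. Skip the LDH, which adds little here. That leaves at least three pins per coating.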